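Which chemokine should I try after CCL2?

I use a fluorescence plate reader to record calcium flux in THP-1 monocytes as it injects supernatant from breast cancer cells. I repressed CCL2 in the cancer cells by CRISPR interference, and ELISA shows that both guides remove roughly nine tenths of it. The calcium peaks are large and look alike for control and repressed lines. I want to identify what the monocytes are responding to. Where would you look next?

Run a dilution series of your control supernatant before dropping CCL2. Inject it neat and at 1:5, 1:20, 1:50 and 1:100, extending the series until the peak shrinks. Pick a strength slightly below the plateau that still gives a clear signal. Then lock that choice and compare fresh control and repressed supernatants, using the same diluent and injection volume.

Your present peaks may match because both samples saturate the response. As an illustration, take response = C/(C + EC50), where C is the concentration in the well and EC50 gives half the maximum. Going from 100 to 10 times the EC50 moves the response only from 99% to 91%. Dilute both twenty-fold and the same depletion moves it from 83% to 33%. Other chemokines can conceal the difference further.

If a gap opens, check that recombinant CCL2 closes it when restored to the diluted control level, and compare with a neutralising antibody. Show the neat traces too, since you will have demonstrated a contribution only at the dose tested.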